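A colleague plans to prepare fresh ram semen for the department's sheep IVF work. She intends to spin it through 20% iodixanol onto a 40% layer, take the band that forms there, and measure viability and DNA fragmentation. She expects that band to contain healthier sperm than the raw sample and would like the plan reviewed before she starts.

That band may be no healthier. In fresh stallion semen, 40% holds dead and fragmented sperm together with good ones, while 30% largely separates them. Ram sperm could differ, so this needs checking.

She should try semen adjusted to 30% between 40% and 20% layers, spun at 1,000 × g for 20 minutes, looking for good sperm at the 20%/30% interface. Poor separation or yield would make recalibration on single 20–60% layers worth trying. I recommend comparing every band's count, viability and fragmentation with the raw semen before choosing a fraction for IVF.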